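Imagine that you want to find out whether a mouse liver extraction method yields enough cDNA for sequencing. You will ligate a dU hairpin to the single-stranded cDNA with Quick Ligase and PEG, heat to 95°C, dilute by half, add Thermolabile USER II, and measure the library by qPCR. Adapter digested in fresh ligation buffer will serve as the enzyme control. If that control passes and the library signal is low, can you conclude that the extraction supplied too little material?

No, you cannot, because this workflow can give a weak library from plenty of cDNA. Your control will pass, since free adapter in fresh buffer is cut almost completely. But in the heated, half-strength ligation, only around one ligated molecule in ten is opened. We don't know why. You would be feeding mostly closed hairpins to the qPCR and blaming the extraction.

So establish opening first. Put an oligo of known length through the same ligation and heat step. Digest one share directly, one with CutSmart added to 1×, and one after column purification and transfer into CutSmart. Run each next to an identically handled sample without enzyme on a denaturing gel. Divide the treated ligated band by the untreated one and subtract from one to get your cleavage.

Purifying and then digesting in CutSmart, for 15 minutes at 37°C, opens about 85%. You lose about 10% on the column with picomoles of roughly 100-nt product, and should check recovery for trace cDNA. Unless a direct digest works, adopt both steps, and only then judge the extraction.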